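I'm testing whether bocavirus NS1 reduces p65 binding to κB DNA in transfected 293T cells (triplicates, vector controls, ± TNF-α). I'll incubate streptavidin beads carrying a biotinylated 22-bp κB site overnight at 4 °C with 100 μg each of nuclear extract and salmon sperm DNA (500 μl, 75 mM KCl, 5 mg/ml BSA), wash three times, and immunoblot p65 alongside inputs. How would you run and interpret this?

A misleading result with normal controls could arise if p65 stuck to the beads or to any DNA. Even TNF-α dependence would not expose this, since stimulation increases the nuclear p65 available to stick. However, background would have to form a substantial share of the band. The 100 µg of competitor exceeds a typical probe load, roughly 1 µg, about a hundredfold, while p65 prefers κB sites by orders of magnitude. With 5 mg/ml BSA and three washes, specific binding should dominate. A mutant-site probe would confirm this cheaply.

A more practical ambiguity is that NS1 could reduce nuclear entry, lowering recovery without changing binding ability. The nuclear inputs reveal this, provided they are blotted within the linear range.

The assay can be run as planned. Harvest about 30 minutes after TNF-α, confirm NS1 expression and efficient transfection, include protease and phosphatase inhibitors, match salt and probe amounts, and keep washes cold and brief. Vector cells should show a strong TNF-induced band. Less recovered p65 with unchanged nuclear input indicates that NS1 reduces κB binding, though not necessarily by direct contact. A parallel fall in both points to reduced nuclear p65, while unchanged recovery suggests that any inhibition lies elsewhere or does not survive extraction.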